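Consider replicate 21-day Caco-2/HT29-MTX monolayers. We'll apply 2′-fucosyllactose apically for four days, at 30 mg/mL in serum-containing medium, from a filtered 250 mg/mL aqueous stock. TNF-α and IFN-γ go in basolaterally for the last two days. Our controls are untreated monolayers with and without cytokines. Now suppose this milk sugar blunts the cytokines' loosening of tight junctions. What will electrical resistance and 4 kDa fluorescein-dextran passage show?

Electrical resistance reflects how readily ions cross the monolayer, while 4 kDa dextran reports larger leaks between cells. When cytokines loosen tight junctions, resistance falls and dextran passage rises.

Dead cells would also open gaps, so we should consider whether four days of this much sugar could be toxic. At 30 mg/mL, 2′-fucosyllactose is roughly 60 mM, but the aqueous stock also dilutes the medium by 12%, leaving a net rise of only roughly 20 to 30 mOsm/kg. Differentiated intestinal cells tolerate that readily on their apical side, and this neutral sugar bathes the infant gut at grams per litre. We therefore have little reason to expect killing, which in any case would increase leak and could not imitate protection.

We will see the highest resistance and least dextran passage in unchallenged monolayers, and the lowest resistance and most passage with cytokines alone. Monolayers given both sugar and cytokines will lie between them, approaching the unchallenged values as protection becomes more complete.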